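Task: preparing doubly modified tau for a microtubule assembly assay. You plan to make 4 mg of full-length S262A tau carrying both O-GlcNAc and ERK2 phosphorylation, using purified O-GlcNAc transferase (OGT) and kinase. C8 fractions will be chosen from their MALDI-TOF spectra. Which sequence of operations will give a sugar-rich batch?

Glycosylate, fractionate on C8, and pool the sugar-rich fractions before adding kinase. Send poor fractions through OGT and the column again. Expect to keep about a third.

Heavy phosphorylation beforehand boosts glycosylation about 1.4-fold, but modification stays incomplete and, on limited evidence, C8 then gives no enrichment visible by MALDI-TOF. Unphosphorylated tau does enrich.

The sugar barely alters total phosphate from near-saturating ERK2 or brain extract, though extract modifies S404 less. Start with about 12 mg, phosphorylate last, and verify the sites you need against an unglycosylated control.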